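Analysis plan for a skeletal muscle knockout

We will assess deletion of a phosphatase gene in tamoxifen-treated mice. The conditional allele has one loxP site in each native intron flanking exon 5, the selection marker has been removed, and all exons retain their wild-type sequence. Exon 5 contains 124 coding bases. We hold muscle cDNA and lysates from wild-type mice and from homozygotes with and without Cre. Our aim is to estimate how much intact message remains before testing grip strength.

Use standard RT-qPCR with one primer inside exon 5, and interpret it as for any floxed exon. Additional splicing work would be needed if an artificial intron divided the exon, because its donor could join the next native exon and remove coding sequence even before Cre. Here the loxP sites lie in existing introns and the exon is undivided, so there is no cassette donor to cause that event.

After confirming amplification efficiency, we will calculate ΔCt against stable reference genes and subtract the mean wild-type ΔCt. Each animal's remaining message will be reported as 100 × 2^(−ΔΔCt) percent of wild type. Engineered alleles do not all behave alike, so we will check baseline expression in the Cre-negative group.

Removing 124 bases shifts the reading frame, and we will confirm protein loss by immunoblot. Some exon 5 signal is expected from cells in the tissue that do not express Cre. Once depletion is confirmed, grip testing will proceed against tamoxifen-treated, Cre-negative littermates.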